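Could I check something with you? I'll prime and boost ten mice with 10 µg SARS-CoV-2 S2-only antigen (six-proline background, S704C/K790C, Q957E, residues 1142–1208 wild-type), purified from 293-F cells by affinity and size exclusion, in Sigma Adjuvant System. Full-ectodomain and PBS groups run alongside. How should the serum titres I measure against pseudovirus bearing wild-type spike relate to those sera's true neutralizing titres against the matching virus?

Let's follow the materials from immunogen to assay. The prolines, disulfide and Q957E could alter which antibodies arise, as could the oil emulsion if it loosens some antigen. However, the stem helix keeps its native sequence, and we test against wild-type spike. Any distortion would change the sera's real potency, which both viruses would register.

Next, purification leaves tags and perhaps traces of 293-F protein. Anti-tag antibodies have no target on wild-type spike. Antibodies to human proteins could bind pseudovirus made in human cells, but would need to block entry at our serum dilutions, which is unlikely after two purification steps. Residual adjuvant should be negligible in serum, while routine heat inactivation and the PBS group cover complement and background inhibition.

Finally, particle spike density and the target cells' entry route can affect S2 antibodies. Shifts of a few-fold are plausible, mattering most near the detection limit, so we should use comparable target cells.

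We should therefore expect pseudovirus titres to track true neutralizing titres and broadly preserve the ranking, without being numerically identical. The S2 group will probably fall below the full-ectodomain group, with PBS at baseline, and that would reflect real differences in neutralization.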